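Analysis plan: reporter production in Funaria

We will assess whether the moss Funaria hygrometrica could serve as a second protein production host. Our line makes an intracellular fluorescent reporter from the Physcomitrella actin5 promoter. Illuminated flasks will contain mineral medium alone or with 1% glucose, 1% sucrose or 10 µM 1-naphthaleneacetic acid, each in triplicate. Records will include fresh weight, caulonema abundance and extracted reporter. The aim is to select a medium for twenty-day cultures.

These readings arise from tissue growth and protein accumulation, which need not move together. In illuminated Physcomitrella using actin5, sugar and auxin both induce caulonema, yet auxin raises product while 1% sugar can remove most of it within three weeks, with no growth gain from glucose.

We will therefore default to sugar-free medium and exclude caulonema scores from the ranking. Each supplement, including auxin, will be compared with plain medium on reporter per gram multiplied by harvested fresh weight. Because the effects are unconfirmed in Funaria and early readings can miss losses, comparisons will continue through day 20.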